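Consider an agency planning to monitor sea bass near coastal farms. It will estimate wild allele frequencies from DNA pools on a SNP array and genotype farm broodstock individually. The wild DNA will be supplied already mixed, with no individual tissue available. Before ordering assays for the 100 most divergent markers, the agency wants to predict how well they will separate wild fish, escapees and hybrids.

Frequencies from pools are suitable for finding divergent markers, but they can exaggerate the separation between populations. In salmon, Fst at selected markers runs about 6% high even when pooled and true frequencies correlate with r² above 0.99. The usual check is to type a pool's members individually and calculate Fst both ways. As that is impossible for these bass, the agency should adjust as a precaution, although better predictions are not assured.

First, substitute 0.025 and 0.975 for wild frequencies of 0 and 1. Next, for each wild frequency f, generate values from Beta(kf, k(1 − f)), with k = 200, until one lies nearer the broodstock frequency than f does, and keep it. The broodstock frequencies stay unchanged. Simulate the parents and look for a fall in panel Fst of about 7%, decreasing k if necessary.

Estimate assignment accuracy with raw and adjusted frequencies, and again with populations that did not inform marker choice. A panel that meets the requirement each time can be ordered. One that passes only on raw frequencies should be reassessed with newly collected, individually genotyped wild fish.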